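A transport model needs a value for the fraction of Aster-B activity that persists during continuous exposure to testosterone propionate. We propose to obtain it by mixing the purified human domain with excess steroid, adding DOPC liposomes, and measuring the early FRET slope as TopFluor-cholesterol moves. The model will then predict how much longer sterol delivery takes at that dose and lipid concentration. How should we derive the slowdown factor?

Measure it with protein added last, after two minutes of steroid with liposomes.

Early on, the slope minus protein-free drift, v, is proportional to transfer activity. Premixing produces a dose-dependent stall followed by acceleration. We assume, as is likely, that steroid first saturates the protein and then escapes into membranes. Whatever the cause, early v understates lasting activity, inflating predicted delivery times.

Adding protein last nearly removes the stall. Check full ten-minute traces for a prompt start, then calculate f = v(steroid)/v(vehicle). Inhibition stays partial, so f exceeds zero. Since time scales inversely with rate, use 1/f.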